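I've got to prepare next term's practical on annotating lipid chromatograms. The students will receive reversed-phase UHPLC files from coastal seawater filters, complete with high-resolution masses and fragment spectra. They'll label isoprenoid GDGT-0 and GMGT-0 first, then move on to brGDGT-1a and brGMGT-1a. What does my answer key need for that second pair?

A rushed key would put brGMGT-1a a few minutes ahead of brGDGT-1a, simply repeating the order of the isoprenoid pair. Yet on one reversed-phase method it comes afterwards, with twin peaks at roughly +0.4 and +0.7 minutes.

So I'll mark brGDGT-1a at m/z 1022.010, pull up 1019.994, and try the next minute before browsing elsewhere. Will the right mass settle it? No, because brGDGT-1b weighs exactly the same. I'll match each peak's MS/MS to published spectra too, and award full marks only when students show both kinds of evidence.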